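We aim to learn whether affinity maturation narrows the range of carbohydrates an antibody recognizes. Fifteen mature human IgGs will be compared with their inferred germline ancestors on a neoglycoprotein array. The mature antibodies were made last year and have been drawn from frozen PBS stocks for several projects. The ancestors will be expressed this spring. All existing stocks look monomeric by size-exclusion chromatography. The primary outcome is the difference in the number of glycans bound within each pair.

The comparison requires both members of a pair to have the same handling history. Unprotected freezing can give IgG new, apparently selective binding while leaving it monomeric by analytical chromatography. Using the existing stocks could therefore inflate the breadth of the mature antibodies and hide or reverse a real narrowing.

1. We will re-express the mature antibodies alongside their ancestors. Supplementing the old stocks would not suffice, as stabilizers are only known to limit damage during freezing.
2. Both groups will undergo minimal acid exposure on Protein A, immediate neutralization and preparative size exclusion. Concentrations will then be measured, and an unfrozen portion of each will be profiled without delay.
3. Before any freezing, we will add 1 M trehalose at one quarter of the sample volume, for a final 0.2 M. Recorded concentrations will be multiplied by 0.8. Aliquots of 20 µL will be frozen quickly, held at −80 °C and thawed once in water. Pairs suspected of recognizing glucose will also be stored in 1% bovine serum albumin, since competition by trehalose is untested.
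4. A control IgG against a known protein will be processed with each batch. Separate portions will be repeatedly frozen in plain PBS or held for five minutes at pH 2.5 and neutralized. Spots that gain signal relative to fresh control will form an exclusion list, fixed before the pairs are analyzed.
5. Sample quality will be judged from those spots. Preparations that light them up will be repurified or remade. Signals that track charge, require a single linker or occur with the routinely stored control will be flagged.
6. Breadth will be counted without excluded or flagged spots, and paired differences calculated. Because exclusion may remove true binding, full counts will be reported too. Gains or losses that drive the conclusion will be verified by another assay.

Support for these precautions rests on few antibodies and rapid freezing cycles. We will check that stored samples reproduce their unfrozen profiles before interpreting any evolutionary trend.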